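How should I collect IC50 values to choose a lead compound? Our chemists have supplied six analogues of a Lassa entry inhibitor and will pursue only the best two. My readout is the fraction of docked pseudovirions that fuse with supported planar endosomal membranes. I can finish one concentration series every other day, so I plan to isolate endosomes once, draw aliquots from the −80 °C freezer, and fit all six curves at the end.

Your ranking depends first on keeping those endosomes at 4 °C. Freezing can leave them forming malformed membranes with normal docking and no fusion, giving you no curve to fit. Refrigeration should cover your twelve days, since the stock lasts up to two weeks with roughly 25% less fusion.

That figure is only a tentative guide, so verify smooth membranes and vehicle fusion for every series. Calculate inhibition as 1 − (treated fused fraction / same-day vehicle fused fraction), fit it against log concentration, and confirm your two leads with a new isolation.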